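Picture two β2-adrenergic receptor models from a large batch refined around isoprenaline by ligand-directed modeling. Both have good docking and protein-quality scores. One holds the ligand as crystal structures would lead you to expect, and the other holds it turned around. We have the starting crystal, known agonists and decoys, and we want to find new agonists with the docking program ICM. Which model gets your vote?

Make them earn it. With refined β2 receptors in ICM, some expected poses screen worse than the crystal, and even a flipped pose with similar contacts can win.

Take the batch's best 25, weighting both normalized scores equally. Cluster their contacts at roughly 0.6 Jaccard distance, the unshared fraction of two models' combined contacts. Screen every cluster's best plus the crystal. That beats trusting scores alone.

Before excluding odd poses, pick winners from equally many odd and conventional models on half your agonists and decoys. Compare on the other half. If the crystal wins, take it. Otherwise, stay conventional unless the odd model wins beyond bootstrap noise.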